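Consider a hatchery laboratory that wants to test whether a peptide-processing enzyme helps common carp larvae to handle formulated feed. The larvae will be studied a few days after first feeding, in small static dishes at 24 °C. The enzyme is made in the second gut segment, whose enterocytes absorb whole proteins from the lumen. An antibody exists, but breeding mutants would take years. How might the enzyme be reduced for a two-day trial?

The opportunity lies in a tissue that routinely internalises large molecules. Such tissue can be its own delivery system: it collects so much dissolved material that a reagent may work even when most of it remains enclosed in vesicles.

Carp second-segment cells correspond to the pinocytic mid-intestinal enterocytes of zebrafish. Writing off antisense oligos as impermeant could thus mean abandoning a feasible experiment. Zebrafish soaked at 6 days in 20 µM ordinary morpholino, for 24 hours before a challenge and during it, show useful partial knockdown in those cells without any carrier. Whether enough escapes the endosomes in carp has to be tested.

Design a translation blocker against the carp transcript, covering any duplicate gene copies. Confirm first that a fluorescein-tagged oligo collects in the second segment. Then immerse larvae for 48 hours at several concentrations, including 20 µM, with matched controls. Successful delivery should reduce antibody staining in that segment, an effect that whole-body extracts could hide if other tissues make the enzyme. If staining falls, start the soak at least a day before the trial and maintain it throughout feeding.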